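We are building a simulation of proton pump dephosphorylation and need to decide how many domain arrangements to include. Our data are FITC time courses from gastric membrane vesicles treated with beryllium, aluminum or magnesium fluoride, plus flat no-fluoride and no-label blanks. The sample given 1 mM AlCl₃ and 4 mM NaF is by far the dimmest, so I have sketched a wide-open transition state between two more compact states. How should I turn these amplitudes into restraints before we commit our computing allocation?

Do not build the wide-open intermediate from that trace. Your aluminum mixture causes large, apparently nonspecific quenching of FITC, so you could spend the allocation simulating a dye artifact. Both blanks would stay flat regardless, because dye and complex never meet in them. An inhibition assay would not settle it either. With antagonist bound, the aluminum and magnesium fluoride states look alike at low resolution, although finer differences remain possible.

1. Give the aluminum amplitude no weight. Base that state on structural information, with radiolabeled antagonist binding as an independent comparison. Do not rescue the number by subtraction, since quenching may differ between free and protein-bound dye.
2. Measure a true E2P anchor. Use about 7 µg/mL stirred, labeled membranes in potassium-free buffer with 1 mM MgCl₂, at pH 7.0 and 37 °C. Excite at 495 nm, read at 515 nm, and add 5 mM MgCl₂ with 5 mM phosphate.
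3. Run fresh samples with 1 mM BeSO₄ plus 4 mM NaF, and with 5 mM MgCl₂ plus 10 mM NaF. Follow the slow magnesium response for seven half-times or more.
4. Remove dilution and drift, then evaluate 100 × (plateau − baseline)/baseline. Expect E2P and beryllium to rise by somewhat under a tenth, and magnesium to fall about as much.
5. Check that the half-times agree within roughly twofold with phosphorylation or inhibition, using p-nitrophenyl phosphate for activity.
6. Test the complete mixtures on free dye and denatured labeled vesicles while monitoring pH. Direct attack on the dye remains unproven. Reconsider aluminum only at a fully inhibitory concentration that affects neither sample.
7. If the expected pattern holds, start with two qualitative arrangements. One has the actuator domain shielding the dye, and the other has the actuator and nucleotide domains separated.

Take numerical distances and luminal gate restraints from structures, because these intensities supply neither.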